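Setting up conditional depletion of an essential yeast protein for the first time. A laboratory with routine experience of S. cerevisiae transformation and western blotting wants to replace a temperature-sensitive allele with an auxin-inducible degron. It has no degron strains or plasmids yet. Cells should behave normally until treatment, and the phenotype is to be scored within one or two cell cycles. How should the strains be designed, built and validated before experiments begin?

I'd use the AID2 system, which pairs OsTIR1(F74G) with the ligand 5-Ph-IAA. It causes much less degradation before treatment than wild-type OsTIR1 and needs only micromolar ligand. Plasmids are available from Addgene and NBRP Yeast in Japan. The original system with 500 µM IAA is cheaper, but is better suited to targets that tolerate some leakiness. Fusing Skp1 to wild-type OsTIR1 can reduce that leak in budding yeast, but may stretch depletion to two or three hours, so choose an unfused receptor for your time window.

First integrate a single copy of OsTIR1(F74G) under the ADH1 promoter at a marker locus, verify it, and keep this strain as the parent and control. Then tag the endogenous gene by PCR with a short linker, mAID or AID*, an epitope such as FLAG, and a selectable marker. Use the C terminus unless it carries a targeting signal or is needed for function, in which case tag the N terminus and retain the native promoter. The degron must face the cytosol or nucleus. Tag a strain without TIR1 in parallel, and if haploid transformants are scarce, tag a diploid and dissect it.

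Confirm both junctions and loss of the untagged allele by PCR, sequence the fusion, and freeze two independent clones. Without ligand, they should match the parent in doubling time and in the process you study. Comparing protein levels with and without TIR1 reveals basal degradation. On ligand plates, only the strain with both tag and TIR1 should fail to grow.

Next, treat cultures at OD600 0.3 with 1 µM 5-Ph-IAA or DMSO, keeping the stock dark at −20 °C. Take TCA samples at 0, 15, 30, 60 and 120 minutes, and blot them beside dilutions of time zero. Aim for at least 90% loss within 30 minutes. Check that an untagged copy rescues the phenotype, and compare with the temperature-sensitive allele. For first-cycle phenotypes, deplete during an alpha factor arrest and release into ligand.

If depletion is slow, try 5 to 10 µM ligand, stronger TIR1 expression or the other terminus. If it is leaky, induce TIR1 with estradiol shortly before treatment.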